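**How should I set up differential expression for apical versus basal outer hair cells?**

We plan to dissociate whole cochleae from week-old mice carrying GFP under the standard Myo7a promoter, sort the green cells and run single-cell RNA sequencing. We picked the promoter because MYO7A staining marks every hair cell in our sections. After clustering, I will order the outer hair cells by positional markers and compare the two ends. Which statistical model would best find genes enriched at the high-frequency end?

Your gene list would probably mislabel middle or apical cells as basal, because the sort will miss nearly all basal outer hair cells. That promoter reports only canonical Myo7a, which is abundant in inner hair cells, modest in apical outer hair cells and nearly absent from basal ones. Those apparently make MYO7A from an alternative start. No model recovers uncollected cells. Switch to a CAG floxed-stop reporter with an early driver such as Atoh1-Cre, confirm basal outer hair cell labeling in week-old whole mounts, and then sort and identify cell types by their markers.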